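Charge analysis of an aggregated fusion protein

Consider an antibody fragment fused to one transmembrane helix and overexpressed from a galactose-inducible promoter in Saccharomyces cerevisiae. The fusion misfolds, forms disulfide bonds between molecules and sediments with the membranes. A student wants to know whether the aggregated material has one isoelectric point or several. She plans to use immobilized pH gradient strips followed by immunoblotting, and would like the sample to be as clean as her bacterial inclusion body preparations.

The decisive choice comes before any sample buffer is added. Inclusion bodies are usually cleaned with 1% Triton X-100, with high salt in one wash. Applied to yeast membranes carrying aggregates of this kind, that routine makes the aggregates larger and resistant to reducing focusing buffer. Without the washes, they dissolve almost completely. A student who follows the bacterial routine may thus discard her target and blame the protein for an insolubility that her preparation created.

Washes lacking Triton do not cause the enlargement. Anchors drawn out of the membrane might stick to one another, or the loss of surrounding lipid and protein might let the misfolded bodies pack together, but neither idea has been tested. The procedure is the same in either case.

First, lyse the cells in detergent-free buffer, remove intact cells with a slow spin, and pellet the membranes. Save a little as the input. Preferably, do no washing at all and tolerate the additional yeast protein. Where a wash is necessary, use 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF.

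Next, disperse the membranes at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. The reductant is indispensable, since denaturants alone leave disulfides intact. Centrifuge for 45 minutes at 16,000 × g and 20°C.

Then immunoblot equal proportions of input, extract, pellet and any washes in reducing SDS buffer. A total protein stain is no substitute, because ordinary yeast proteins dissolve even after Triton washing. The blot establishes recovery, while only the strip will show how well the fusion focuses.

A pellet that has already become resistant can be dissolved with reductant in either 4% SDS or 6 M guanidine hydrochloride, but neither solvent suits direct focusing. For her strips, the student should start with fresh membranes and load their clarified urea extract.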